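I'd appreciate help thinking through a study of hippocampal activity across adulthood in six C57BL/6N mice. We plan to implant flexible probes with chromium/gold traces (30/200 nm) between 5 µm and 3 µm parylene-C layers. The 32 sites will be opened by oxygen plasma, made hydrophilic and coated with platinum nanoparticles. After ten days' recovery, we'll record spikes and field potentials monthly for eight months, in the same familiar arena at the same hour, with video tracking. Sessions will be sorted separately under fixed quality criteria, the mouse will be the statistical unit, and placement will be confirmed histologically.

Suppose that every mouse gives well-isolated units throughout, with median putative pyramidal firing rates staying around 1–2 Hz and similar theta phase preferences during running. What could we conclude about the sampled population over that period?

An extracellular site resolves neurons within some tens of micrometres, provided their spikes stand clear of the noise. Platinum nanoparticles lower impedance and thermal noise, parylene-C insulates the traces, and an 8 µm film moves with the brain, limiting chronic irritation.

Could ageing of the coating or insulation distort the later recordings? To matter, it would have to raise noise or attenuate spikes enough to spoil detection and sorting. That would show up as clusters sinking towards threshold and failing your fixed criteria, whereas every mouse continues to give well-isolated units. Modest impedance drift might cost you some small units, but it would barely alter the spike times of those retained. It is also implausible that missed spikes would neatly cancel a real rate increase across six mice, so electrode ageing does not undermine this result.

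You could conclude that the sampled putative pyramidal population kept broadly stable firing rates, around 1–2 Hz, and a consistent relationship to running theta over eight months of adulthood in a familiar environment. Summarise each mouse by session, estimate the rate trend with a confidence interval, and use circular statistics for phase against a consistent reference layer. With six mice, those intervals will show how small a change you can exclude.

Because sessions are sorted separately, this is stability at the population level, and it holds whether or not the same neurons were recorded each month.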